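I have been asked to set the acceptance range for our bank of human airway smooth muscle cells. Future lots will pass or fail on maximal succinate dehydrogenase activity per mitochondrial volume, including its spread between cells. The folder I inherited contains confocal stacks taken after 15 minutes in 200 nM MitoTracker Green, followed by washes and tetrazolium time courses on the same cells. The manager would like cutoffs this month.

I cannot base cutoffs on these rates, because the dye went on before the assay. That loading can suppress the enzyme's activity even with thorough washing and an artificial electron carrier. A low reference could let weak lots pass once someone tests them without dye. With no established correction, I need unlabelled sister cultures to show native capacity and the shortfall.

The spread between cells requires paired measurements, so I will rebuild the reference with matrix-targeted GFP.

1. I will apply CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, wash with PBS and withdraw serum for 48 hours.
2. Expecting a little over half the cells to express it, I will choose evenly labelled ones that do not overlap. I will collect 0.5 µm slices, deconvolve, threshold and divide mitochondrial volume by cell volume.
3. I will add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C, having confirmed succinate saturation by titration.
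4. I will read calibrated optical density (OD) at 570 nm every 15 seconds outside the nucleus, fit the roughly eight linear minutes and subtract the succinate-free slope.
5. I will calculate (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm) and divide by volume density. Optical slice thickness serves as path length once I verify that OD scales with it.

The evidence that GFP leaves activity intact is narrow, so I will check imaged GFP cells against unlabelled ones, with 20–30 per group, before calculating cutoffs. The specification must also name the label. GFP gives higher volume densities than MitoTracker Red, and although neither is known to be more accurate, switching could push a lot across the limit.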